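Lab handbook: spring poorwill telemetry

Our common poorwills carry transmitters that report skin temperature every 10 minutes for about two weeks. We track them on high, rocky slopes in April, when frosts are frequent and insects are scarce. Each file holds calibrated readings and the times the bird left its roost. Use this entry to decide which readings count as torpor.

1. Pool each bird's readings, because whole days may be cold.
2. Set its cutoff at the 80th percentile minus 3°C. The mode and departure readings can both be cold, which lowers cutoffs based on them and hides torpor.
3. Plot the percentile on the trace and confirm that it lies among truly warm readings. This requires over a fifth of readings to be warm. Otherwise, report durations as lower bounds.
4. Score two or more consecutive readings below the cutoff as torpor.
5. Try other margins, since this rule comes from bats and lacks physiological validation.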